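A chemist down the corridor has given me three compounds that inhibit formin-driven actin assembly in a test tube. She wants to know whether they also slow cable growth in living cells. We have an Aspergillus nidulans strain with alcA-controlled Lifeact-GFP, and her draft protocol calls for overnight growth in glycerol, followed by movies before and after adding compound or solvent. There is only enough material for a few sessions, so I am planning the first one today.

I should replace the glycerol with 2% threonine plus 0.01% glucose, both for overnight growth at 28°C and during treatment. On glycerol, Lifeact is already abundant enough to stabilize cables and slow them about sixfold, so I would be looking for inhibition in cables that barely move. Although threonine induces alcA, that small dose of glucose holds expression below what glycerol allows.

Before spending any compound, I will bracket 0.01% glucose in our dishes and keep the lowest brightness I can track. Every dish then gets identical inoculum, volume and growth time. I will dilute the compounds in the same minimal medium.

I will film for a minute at five frames per second and calculate length gained over time for cables in focus. Solvent controls should run at around 0.4–0.6 µm/s. If untreated cells sit near 0.1 µm/s, I will nudge the glucose upward.

This medium has not been tested widely and may leave some stabilization. I will confirm any hit in a Lifeact-free strain carrying alcA-driven GFP-tropomyosin, for which 2% glycerol is appropriate.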